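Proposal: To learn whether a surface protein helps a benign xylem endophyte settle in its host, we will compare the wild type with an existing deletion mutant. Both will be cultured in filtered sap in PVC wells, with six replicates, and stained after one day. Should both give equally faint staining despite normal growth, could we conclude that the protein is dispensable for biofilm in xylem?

Review: You would be testing a possible means of attachment without supplying its natural target. Losing a tool costs nothing where the tool cannot be used, so strains that differ in nature may look identical. Here the wild type has only PVC to hold, and if it barely attaches, the mutant has no room to do worse. You could dismiss a protein that matters in the plant.

Faint staining is a known risk when xylem bacteria are assayed in sap on uncoated PVC or glass, probably owing to the absence of the cellulose-rich vessel wall. Establish a strong wild-type signal first. I suggest glass treated overnight at 37°C with 20 mg/mL carboxymethyl cellulose–dopamine, containing 20 µL of 1 M NaOH per mL, and then rinsed three times. This can increase coverage severalfold, though it is not established across strains and has not been tried on PVC. Score coated and untreated glass by microscopy against their own cell-free blanks, and interpret the mutant only on a surface where the wild type clearly exceeds background.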